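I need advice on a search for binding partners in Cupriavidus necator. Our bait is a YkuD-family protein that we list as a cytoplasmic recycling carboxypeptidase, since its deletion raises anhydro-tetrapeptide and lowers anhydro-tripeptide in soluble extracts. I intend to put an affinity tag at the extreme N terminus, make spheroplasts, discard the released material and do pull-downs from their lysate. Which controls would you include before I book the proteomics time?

The most valuable control is to establish where your bait lives. If it is periplasmic, your tag could disrupt export or leave with the signal peptide, and you could discard its partners.

Your extracts leave that possibility open. Anhydromuropeptides are pieces of old wall, and a wall built without an L,D-transpeptidase can shed more tetrapeptide and less tripeptide even when recycling works normally.

Before cloning, compare UDP-MurNAc-tetrapeptide in the deletion and its parent. It should pile up, at the expense of the pentapeptide precursor, if the recycling carboxypeptidase is gone. Then examine muramidase-digested walls, where a loss of 3-3 cross-links and tripeptide stems would implicate a transpeptidase. Also block fragment import by deleting ampG in each background, and assay both cells and culture fluid. A cytoplasmic enzyme should then cease to affect anhydro-tetrapeptide.

These criteria have a narrow experimental basis, so cross-check them with signal-peptide prediction and a fluorescent fusion that stays intact and complements. If the evidence favors the periplasm, move the tag and keep the released fraction. In either case, process an untagged strain alongside.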